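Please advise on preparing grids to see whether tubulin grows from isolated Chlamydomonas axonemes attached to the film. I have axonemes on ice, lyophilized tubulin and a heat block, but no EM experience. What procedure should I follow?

Attach the axonemes to grids, float these on warm tubulin, then fix and negatively stain. Ask your EM facility for freshly glow-discharged carbon grids and training with uranyl acetate (toxic and radioactive) and glutaraldehyde.

1. Dissolve tubulin on ice in BRB80 (80 mM PIPES, 1 mM magnesium chloride, 1 mM EGTA, pH 6.8) with 1 mM GTP. Spin cold, ideally at 100,000 g for ten minutes, and dilute to 10–15 µM.
2. Holding a grid by its rim, apply 5 µL of axonemes to the carbon for one minute. Rinse with BRB80, never letting it dry.
3. Float it face down on 30 µL of tubulin on Parafilm at 37°C, under a humid lid. Try two, five and ten minutes.
4. Fix for one minute on warm 0.5% glutaraldehyde in BRB80 in a hood. Cooling or washing first would depolymerize the new microtubules.
5. Rinse on two water drops, stain with 1% uranyl acetate for 30 seconds, blot from the edge and air dry.

Look for single microtubules extending from the thick axonemes, longer at the plus end. Make a no-tubulin grid first, to recognize frayed doublets and adjust to a few axonemes per square. If nothing grows, try 20 µM tubulin, or grow and fix in a tube before applying to grids.

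Stray microtubules can mimic growth, so include a no-axoneme grid. If many stick, block after step 2 with 10% goat serum plus protease inhibitors for ten minutes on ice, then 15 at 37°C, and rinse. Formvar film blocked only on ice can be sticky when warm. Carbon may differ, so recheck that control.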